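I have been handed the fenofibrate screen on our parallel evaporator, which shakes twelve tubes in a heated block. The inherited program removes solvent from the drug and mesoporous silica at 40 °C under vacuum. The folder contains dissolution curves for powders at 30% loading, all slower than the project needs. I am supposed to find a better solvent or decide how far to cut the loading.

Every tube would share the setting that may matter most, which is evaporation temperature. A cool solution probably saturates before the drug is adsorbed, leaving crystals that slow release. Screening solvents at 40 °C would miss that, and cutting the loading could waste capacity.

I will keep 30%, using 240 mg of drug, 560 mg of silica and 10 mL of ethyl acetate per tube. I will shake them, vented through the condenser, and boil at atmospheric pressure, about 77 °C, until no liquid is visible. Only then will I dry below 10 mbar for 30 minutes and check residual solvent. Simply heating the block with the pump running will not do, because pressure sets the boiling temperature.

Transfer from a rotary evaporator to this instrument needs checking, so I will run the old program separately. Both powders need two hours of non-sink dissolution, plus calorimetry and X-ray diffraction when fresh and after storage. If the hot powder still falls short, I will then move toward 20% loading.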